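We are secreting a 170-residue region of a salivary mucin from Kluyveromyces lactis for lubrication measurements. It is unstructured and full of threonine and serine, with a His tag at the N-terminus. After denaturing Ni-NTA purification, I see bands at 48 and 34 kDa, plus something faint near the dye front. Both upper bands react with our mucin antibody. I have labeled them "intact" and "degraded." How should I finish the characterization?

Remove the "intact" label for now, because both bands may be fragments. Your polypeptide weighs about 19 kDa, and O-mannosylation can carry even part of it well above that position. Denaturing capture does not establish that the tag remains, since tagless pieces can copurify. Native histidines are the likely reason, although that mechanism is inferred.

1. Mark lysines and arginines where yapsins could cut. Look for cuts that separate the tag from a glycosylated region containing clustered histidines.
2. Run anti-His and anti-mucin blots side by side, ideally including a C-terminally tagged version. Keep a stained gel, because the faint small material could hold your tag and escape blotting.
3. Most importantly, submit all major bands for Edman sequencing, including the 48 kDa band, and allow for mixed starts. Multiply the residues from each start to the construct's end by 110 Da to get the maximum polypeptide mass.
4. Test for sugar with periodic acid–Schiff staining and broad-specificity α-mannosidase, including an enzyme-only lane.

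Restore the label only when you have evidence for both ends.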